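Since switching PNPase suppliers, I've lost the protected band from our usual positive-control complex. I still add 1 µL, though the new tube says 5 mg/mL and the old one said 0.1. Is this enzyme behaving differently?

Probably not. You're adding 50 times more enzyme by mass, 5 µg instead of 0.1 µg. That much PNPase can overrun a normally protected complex, because it takes the RNA whenever the protein briefly lets go.

Dilute the new stock 1:50, for example 2 µL into 98 µL, and add 1 µL as usual. Make the dilution fresh on ice in the supplier's recommended buffer, with 0.1 mg/mL RNase-free BSA to limit losses to the tube.

Equal mass may not mean equal activity, so try 1:15, 1:50, 1:150 and 1:500 in the same run, each with and without your binding protein. Include undigested RNA, and the old enzyme if any remains. Choose the lowest dose that clears the free RNA in your usual time while leaving the protected band.

If no dilution restores it, those lanes should show why:

- If full-length RNA persists without binding protein, digestion is too weak. Check the phosphate, magnesium and temperature against the new datasheet, along with the source organism.
- If free and bound RNA disappear together at every dose, suspect a contaminating nuclease. Degradation by PNPase needs phosphate, so undiminished digestion in a phosphate-free reaction is a reason to request another lot. If that test is clean, confirm by gel shift that your control complex still forms.

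Record the working dose in nanograms with the lot number, since suppliers' unit definitions may differ.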